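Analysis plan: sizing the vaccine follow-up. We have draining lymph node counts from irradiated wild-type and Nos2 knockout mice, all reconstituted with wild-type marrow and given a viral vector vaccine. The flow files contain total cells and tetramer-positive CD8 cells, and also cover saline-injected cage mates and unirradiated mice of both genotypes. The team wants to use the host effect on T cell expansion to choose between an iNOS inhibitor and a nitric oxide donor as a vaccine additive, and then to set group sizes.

The choice of drug depends on the sign of the host effect, so we will validate that first. Irradiated iNOS-deficient hosts can fail to trap circulating lymphocytes in inflamed nodes, although intact knockouts swell normally. The resulting shortage of precursors could make a suppressive enzyme look helpful and lead us to the wrong drug.

For each chimera type and unirradiated genotype, we will divide geometric mean cellularity after vaccination by that of its own saline controls, then repeat with bystander lymphocytes only. We will fit log count against group, vaccination and their interaction, reporting the interaction with its confidence interval.

If swelling is comparable, and knockout hosts show an increase in specific cells matching intact knockouts, we will pilot the inhibitor, using that increase as a provisional guide to group size.

If knockout hosts have a ratio near one while controls swell, the stromal effect will be recorded as unresolved. Neither counts nor frequencies from those chimeras will inform drug choice or power. Evidence for this defect is limited, so our own ratios will decide whether it applies.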